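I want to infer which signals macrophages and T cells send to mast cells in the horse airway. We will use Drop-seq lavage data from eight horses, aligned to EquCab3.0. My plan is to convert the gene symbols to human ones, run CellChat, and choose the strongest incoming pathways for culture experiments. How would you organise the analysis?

Settle one gene's identity before converting anything. The gene labelled RET marks horse lavage mast cells in both Drop-seq and HIVE data, and it most likely encodes a tryptase. CellChat matches names, so it could pair those counts with GDNF-family ligands and send you after a spurious pathway.

It is not clear which annotations use this label, so open the one behind your matrix and find RET, TPSAB1 and TPSB2. Identify mast cells by MS4A2 and FCER1A, and see whether RET falls within their 25 highest log2 fold changes. Then compare its protein with the human tryptases NP_003285.2 and NP_077078.5.

If you find a kinase around 1,100 residues long, leave RET in place and use the human sequences to locate tryptase in your reference.

If the protein aligns closely, runs to around 275 residues and retains the His-Asp-Ser triad, call those mast cell counts "tryptase (annotated as RET)". Remove their link to human RET, run CellChat on the corrected matrix, and choose your culture experiments from that run.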